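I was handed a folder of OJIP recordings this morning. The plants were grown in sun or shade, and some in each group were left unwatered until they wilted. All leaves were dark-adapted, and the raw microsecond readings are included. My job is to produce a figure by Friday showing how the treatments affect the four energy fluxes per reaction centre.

I could plot the usual outputs, but they all come from an initial slope interpreted as though photosystems worked alone. Connected units rise more slowly at first, so their fluxes come out too small. Both light and wilting may alter connectivity, so my bars could end up in the wrong order.

I need F50, F100 and F300 (times in µs), FJ at 2 ms and the peak Fm. With VJ = (FJ − F50)/(Fm − F50), my starting values are these:

- TR/RC = 4(F300 − F50)/(FJ − F50)
- ABS/RC = (TR/RC)/(1 − F50/Fm)
- ET/RC = (TR/RC)(1 − VJ)
- DI/RC = ABS/RC − TR/RC

Then I'll compare W = (F100 − F50)/(FJ − F50) with its unconnected expectation, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5), to get C = (WE − W)/[VJ × W × (1 − WE)].

Each recording's fluxes get multiplied by its own 1 + C. A pooled factor would leave the bias between groups untouched. I'll look over any curve giving negative or extreme C.

The figure needs corrected and uncorrected panels, each with statistics. Curvature isn't proof of connectivity, so I'll label effects that vanish or flip as model-dependent.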